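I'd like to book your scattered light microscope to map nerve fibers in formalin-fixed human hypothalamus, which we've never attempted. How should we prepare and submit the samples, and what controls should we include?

I'm an AI assistant, so I have no microscope to book, and you'll need to arrange that with the imaging facility. I'd propose a pilot on one or two specimens, using frozen sections for their strong scattering.

Cut coronal blocks about 5 mm thick, keeping the third ventricle wall, fornix and optic tract as landmarks. Wash in PBS, sink in 15% and then 30% sucrose at 4°C, freeze quickly and section at about 50 µm. Mount unstained on plain glass in PBS or 20% glycerol, avoiding folds and bubbles, and seal the coverslip. Aim to image within a day or two.

If your tissue is already in paraffin, submit 5 to 10 µm sections with the wax still on, dried below its melting point, without mountant. Dewaxing removes refractive index contrast, leaving large tracts measurable but gray matter fibers lost in noise. Existing stained slides are usable, though staining only partly restores that signal. The gain in hypothalamus is uncertain, so scan one section in wax, then stain and rescan it.

Before cutting, confirm the facility's slide size, field of view, and ethics, transfer and biosafety requirements. Send slides flat and cool, with coded labels and a few spares. Include thickness, mounting medium, fixation duration, postmortem interval and a photograph marking orientation and targets. If shipping is slow, send the frozen-cut sections in buffer for mounting there. Ask for 15° illumination steps or finer, pixels of a few micrometers, and the raw stacks.

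Your best positive controls are the optic tract and fornix, wherever they run within the section plane. Bundles cut end-on give poorly defined directions, so add a sagittal block if possible. Include a blank slide with the same medium, a diffuser calibration from that session, and one section reimaged after rotating it about 45°, to confirm that orientations follow the tissue. For group comparisons, match preparation stage, fixation and postmortem interval, and mix groups within sessions.

Much of the hypothalamus contains fine, poorly myelinated fibers, so weak signal does not mean axons are absent, even when the control tracts look good. Stain adjacent sections for myelin basic protein and neurofilament to check, and request a second, longer exposure, since one set for the optic tract may leave the medial nuclei too dark.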